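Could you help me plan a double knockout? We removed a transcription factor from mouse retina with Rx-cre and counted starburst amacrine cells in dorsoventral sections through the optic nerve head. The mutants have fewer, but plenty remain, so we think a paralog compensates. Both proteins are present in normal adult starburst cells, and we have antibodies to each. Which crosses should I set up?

Before breeding, stain the remaining starburst cells for the first factor. Positive cells escaped deletion and need no paralog to explain them. Rx-cre can delete completely in nasal retina but patchily elsewhere, so your dorsoventral sections may have missed the true knockout tissue. Evidence for this pattern is limited, so map the protein in oriented wholemounts from your mice. Then cut nasotemporally and compare the fully deleted region with matching control fields, reporting nasal and temporal counts separately. Pursue the double knockout if starburst cells persist without the protein.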